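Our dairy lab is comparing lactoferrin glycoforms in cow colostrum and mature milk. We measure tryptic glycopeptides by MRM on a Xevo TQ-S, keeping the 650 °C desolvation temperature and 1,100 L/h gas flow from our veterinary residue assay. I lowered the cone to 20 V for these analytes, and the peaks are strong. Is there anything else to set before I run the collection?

Those inherited heat and gas settings stand out, because they can remove sialic acid even with a gentle cone. At a sialylated peak, measure its area P and the coeluting area D of the form missing one sialic acid, keeping the native smaller form resolved. Vary desolvation temperature, gas flow and capillary voltage factorially around 400 °C, 400 L/h and 3 kV, replicating the center. Choose the lowest D/(D + P) that leaves adequate signal. This behavior is not established for lactoferrin's tryptic peptides, so test cone and offset too.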